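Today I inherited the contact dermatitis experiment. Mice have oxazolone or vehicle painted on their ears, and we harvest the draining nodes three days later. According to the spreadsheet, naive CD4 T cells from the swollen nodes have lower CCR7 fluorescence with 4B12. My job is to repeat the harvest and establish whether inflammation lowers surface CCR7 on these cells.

I can't equate dimness with loss, because bound CCL19 can hide surface CCR7 from 4B12. Each mouse, including controls, needs two cold aliquots. One gets a mock wash, and the other gets 15–60 seconds in ice-cold 0.2 M acetic acid, 0.5 M NaCl. I'll neutralize at once, wash twice and stain identically. Recovery to the washed vehicle level suggests occupancy, whereas falling vehicle staining suggests damage. Since other labs report mixed results, I'll verify that cold CCL19 loading dims our cells and choose the shortest harmless wash that reverses it.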